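A band of free fluorescent protein on a blot shows that yeast have digested tagged endoplasmic reticulum. The reducing agent DTT stimulates delivery for digestion, but probably also slows the enzymes that free the tag, so the band can understate delivery.

Fly wings with overactive growth signalling lose two survival factors commonly used to gauge the gene regulator Yorkie. Yorkie itself seems just as active, and a death-promoting response may be lowering both. In either system, a treatment apparently acts on the evidence downstream of the process of interest.

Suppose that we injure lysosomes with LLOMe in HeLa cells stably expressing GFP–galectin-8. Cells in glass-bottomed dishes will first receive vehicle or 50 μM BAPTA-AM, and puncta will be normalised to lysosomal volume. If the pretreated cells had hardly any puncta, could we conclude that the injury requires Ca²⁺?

Our evidence also lies downstream, within the treatment's reach. Puncta need recruitment just as the band needs cleavage, so a recruitment block would pass for protection, whatever the normalisation.

At macrophage phagosomes, galectin-8 recruitment can require local Ca²⁺ leakage, and BAPTA-AM suppresses it while damage and galectin-3 labelling persist. With LLOMe and an overexpressed reporter, this is only a suspicion. Settle it before concluding anything:

1. Run vehicle, BAPTA-AM and 50 μM EGTA-AM, each with and without LLOMe.
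2. Immunostain endogenous galectin-3. It favours extensive damage, so pilot for a clear, unsaturated response.
3. Segment each channel independently, and compare the LLOMe-induced increase in galectin-3 compartments.
4. Score galectin-8 separately. If it falls while galectin-3 holds or rises, suspect failed recruitment.
5. If both fall, confirm protection by measuring release of preloaded dextran.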